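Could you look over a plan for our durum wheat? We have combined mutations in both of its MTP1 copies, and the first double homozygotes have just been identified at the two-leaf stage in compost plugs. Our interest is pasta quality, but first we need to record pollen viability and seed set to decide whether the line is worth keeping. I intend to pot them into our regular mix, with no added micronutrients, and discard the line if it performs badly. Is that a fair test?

It could make you discard a usable line. Bread wheat without any MTP1 fails to trap surplus zinc in its nodes, and regular compost can poison its flowers enough to abolish male and female fertility. Selfing fails even in soil with half that zinc. This knowledge comes from one cultivar with few rescued plants, and you cannot assume it holds in durum, so test it while protecting your stock.

1. Divide the mutants and their wild-type siblings now between regular mix and a very low zinc treatment. Maintain plants with a functional allele as a reserve, and screen their offspring generously, since full knockouts may be scarce.
2. For the low zinc group, break up the plugs and rinse the roots thoroughly. Transplanting a whole plug imports zinc. Replant in one volume of sand to one of perlite.
3. Hold ZnSO₄ in the feed at 0.005 µM, which is the crucial amount. For major nutrients, use 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄ and 0.5 mM KH₂PO₄. Add 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂ and 0.1 µM Na₂MoO₄. Buffer at pH 5.8 with 2.5 mM MES.
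4. Give this three times each week until the plants ripen.
5. Shortly before flowering, look for stunted anthers and stain the pollen with iodine, which blackens it if starch is present. Do not rely on plant height or on Alexander stain, which can redden dead, partly filled pollen.
6. Bag ears and count grains. Wherever set is poor, compare anther zinc with that of compost-grown wild type before adjusting the feed. A roughly threefold excess suggests toxicity.

If the mutants set seed only in sand and perlite, bulk them there. To confirm that zinc is responsible, vary its dose within that same medium.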